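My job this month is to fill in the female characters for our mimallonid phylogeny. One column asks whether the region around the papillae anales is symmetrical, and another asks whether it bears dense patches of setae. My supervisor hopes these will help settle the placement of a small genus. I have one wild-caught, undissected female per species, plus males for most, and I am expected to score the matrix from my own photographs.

Before trusting either column, I need to know which setae actually belong to the female. Pouches in that region can hold loose ones, apparently acquired from a male, and extension may dislodge the bulk of them. If I scored only finished preparations, I could end up grouping species by how I handled them.

So the essential record is a pair of submerged stacks, dorsal and ventral, of each macerated abdomen still retracted and uncleaned. I'll image the males' deciduous setae beforehand with separate equipment. After logging pouch fullness on the animal's left and right, I'll extend slowly, bottle each side's discharge separately and photograph again. Cleaning and staining come last.

For the setal character, I'll look for sockets and compare the loose setae with those of both sexes in size and form. For symmetry, I'll examine the walls of both pouches, since equal pouches look unequal when just one is packed. Contents go in a separate note, outside the anatomical scores.

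Nobody knows how often this loss happens, so my paired images will be the check for each specimen before I run the tree.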